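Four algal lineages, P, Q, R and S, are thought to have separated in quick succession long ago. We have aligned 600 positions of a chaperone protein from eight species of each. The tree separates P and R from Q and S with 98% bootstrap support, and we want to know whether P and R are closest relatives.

Answering yes could mistake slowness for kinship. Suppose the true pairs are PQ and RS. If a site changes with probability p in each of P and R, both retain the ancestral residue with probability (1 − p)², which is high for small p. Whenever faster Q and S converge at such sites, PR gains false support, which can outweigh a short internode.

This error follows rate, so measure rate separately. Count unique substitutions in conserved columns and parsimony attachments of random sequences, strip the most divergent taxa, and recount repeatedly. If P and R remain slowest, their pairing stays unproven.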